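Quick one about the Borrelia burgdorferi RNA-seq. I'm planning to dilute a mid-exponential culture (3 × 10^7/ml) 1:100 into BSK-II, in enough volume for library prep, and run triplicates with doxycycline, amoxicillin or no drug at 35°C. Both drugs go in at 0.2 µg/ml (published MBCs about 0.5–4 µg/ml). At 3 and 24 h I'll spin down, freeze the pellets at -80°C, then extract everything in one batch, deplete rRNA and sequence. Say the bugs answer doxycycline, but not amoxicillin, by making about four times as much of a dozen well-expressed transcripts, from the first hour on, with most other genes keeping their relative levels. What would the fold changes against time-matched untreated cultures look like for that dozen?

Sequencing measures each transcript's share of the library, so the thing to check is whether a dozen abundant transcripts going up would distort the baseline. If they made up, say, 5% of your non-rRNA reads beforehand, quadrupling them would enlarge the pool by 15%. Simple counts per million would then show about a 3.5-fold rise, with everything else dipping slightly. However, DESeq2's median-of-ratios method and edgeR's TMM set the baseline from the bulk of the genes. Most of yours keep their relative levels, so either method removes that compression.

Growth differences shouldn't interfere either. You start at 3 × 10^5/ml, and with a doubling time of roughly 8–12 h, the untreated cultures will reach only about 1–2.5 × 10^6/ml by 24 h. That is far from stationary phase, so they remain a fair reference even if the drugs slow growth. A response established in the first hour will be present at both harvests, and well-expressed genes give enough counts for triplicates to resolve a change this large comfortably.

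You should see the dozen up about fourfold with doxycycline, a log2 fold change near +2, at both 3 and 24 h. With amoxicillin, the same genes should sit near onefold, a log2 fold change of about zero, at both times.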